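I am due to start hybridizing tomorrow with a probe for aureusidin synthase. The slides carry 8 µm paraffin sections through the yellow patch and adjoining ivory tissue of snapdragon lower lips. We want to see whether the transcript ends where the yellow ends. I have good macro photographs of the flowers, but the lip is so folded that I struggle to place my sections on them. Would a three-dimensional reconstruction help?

You may not need one. Put the slides under a brightfield microscope today, while they are still waxed. Yellow aurone can remain in embedded snapdragon tissue, and it is tomorrow's dewaxing and processing that would erase it. Even a careful reconstruction would leave you estimating where the edge falls in shrunken tissue.

If you see yellow, capture every section at low and high magnification, recording its position and orientation. Lock the exposure and white balance so that the camera does not correct away a faint tint. Start the run only once you are satisfied with those files.

After developing the signal, return to the same fields and overlay the pairs using veins and cell outlines. Score the yellow edge and transcript edge separately, then count the epidermal cells between them in several flowers. Gaps smaller than the mismatch at independent landmarks remain unresolved. Include a sense control.

How faithfully the pigment stays in place is unmeasured, so check fine offsets against fresh lips. Your macro photographs remain the fallback if the yellow is missing or diffuse.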